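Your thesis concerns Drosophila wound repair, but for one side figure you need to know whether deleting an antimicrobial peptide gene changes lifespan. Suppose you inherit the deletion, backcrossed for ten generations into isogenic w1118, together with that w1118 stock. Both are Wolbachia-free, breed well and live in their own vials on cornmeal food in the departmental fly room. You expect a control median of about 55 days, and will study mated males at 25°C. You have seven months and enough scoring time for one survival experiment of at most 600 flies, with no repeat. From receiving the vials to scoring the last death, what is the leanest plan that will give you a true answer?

Numbers are not the weak point. With a lifespan standard deviation near 12 days and a between-vial deviation near three, ten vials of twenty males per genotype give a standard error of about 1.8 days on the difference. That detects a change of roughly five days. Ten backcrosses leave little unlinked donor genome, although a linked segment remains, and Wolbachia is already excluded.

What backcrossing does not guarantee is that separately kept stocks still carry the same microbes. Gut bacteria diverge, and enteric viruses such as Nora virus and Drosophila C virus can persist in stocks that breed well. Infection can shorten life by as much as any plausible deletion effect. Nothing shows that these stocks are infected, but if one is, every replicate vial inherits the bias, and more flies merely make the wrong answer more convincing.

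Sharing dirty food would equalise exposure, but could turn the experiment into a comparison of tolerance to an accidental virus. Bleaching eggs removes most faecally transmitted virus along with the bacteria. Leaving the flies sterile, however, could erase a real effect, since the peptide may act by controlling commensals. They need the same bacteria back, from cultures rather than fly faeces.

The calendar allows this. Bleaching, two recovery generations and rearing the cohort take about eight weeks, and the last death should come some thirteen weeks later. That leaves about two months spare.

Bleach embryos from both stocks and give both the same cultured Acetobacter and Lactobacillus mixture. Expand for two generations at matched density, starting only once both test negative for Nora and C viruses by RT-PCR. Follow 200 males per genotype, mated for two days, in ten coded, interspersed vials at 25°C, transferring and scoring three times weekly until all die. Analyse with vial as the replicate. I am fairly confident this will resolve a 10% difference.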